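When is a positive readout somebody else's work? I have been reading about nanovials, open particles that each hold one cell and catch its secreted antibody. During bulk loading, antibody wanders between them, and cells that secrete none score as positive.

Then there is puromycin, which marks newly made protein. Applied only to neuronal cell bodies, it can still produce signal in axons, by an unknown route. Both assays risk confusing where a product ends up with where it began.

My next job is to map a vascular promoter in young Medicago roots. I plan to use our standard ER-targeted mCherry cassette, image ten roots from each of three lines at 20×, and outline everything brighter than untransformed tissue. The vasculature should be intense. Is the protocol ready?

The vasculature would be my secretor or cell body, with connected layers on the receiving end, so my outline could be too generous. I cannot wash or block the inside of a plasmodesma as one treats loading liquid.

In Arabidopsis, ER-targeted constructs can also yield free mCherry, which spreads into a repeatable gradient resembling weak expression. For Medicago that is only a suspicion, so I'll add thin, high-magnification sections through the dim cells' nuclei, exposed for those cells. Signal throughout nucleus and cytoplasm would indicate probable import. I'll outline only cells with an ER network around a dark nucleus, and check that border with ER-targeted YFP from the same promoter.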